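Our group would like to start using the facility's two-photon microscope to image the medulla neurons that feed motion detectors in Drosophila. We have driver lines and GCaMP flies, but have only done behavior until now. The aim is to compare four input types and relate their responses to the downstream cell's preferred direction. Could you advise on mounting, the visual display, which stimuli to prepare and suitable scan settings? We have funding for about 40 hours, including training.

I'd image one driver line per fly, following a fly imaging lab's established preparation. Practice dissections before booking.

- Glue cold-anesthetized flies into a holder with the eyes dry, open the back of the head, and perfuse oxygenated saline.
- Use blue LEDs or a filtered projector, with a photodiode for synchronization. Check for light leakage with the laser shuttered.
- Prepare flashes, 5° bar noise, and ON and OFF moving edges. Noise gives each type's spatial and temporal filters.
- Start at 920 nm, 5 to 15 mW at the sample, and 10 to 20 Hz.

Budget eight hours for training, 26 for inputs (about five flies per type), and six for T4/T5. The inputs are largely untuned, so predict preferred direction by combining their timing with published connectome offsets. Include each type's receptive field width and surround, which can also shift timing during motion, and check whether they improve the match to your T4/T5 responses.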